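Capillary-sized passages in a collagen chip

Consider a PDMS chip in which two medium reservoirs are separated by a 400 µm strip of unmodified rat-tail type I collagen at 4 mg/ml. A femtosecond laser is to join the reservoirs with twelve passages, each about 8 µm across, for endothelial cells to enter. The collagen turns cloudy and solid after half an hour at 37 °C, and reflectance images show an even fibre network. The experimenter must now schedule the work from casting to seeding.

Keep the set gel hydrated for about 24 hours before writing. The laser opens each lumen by cavitation, and the collagen must retain that shape after the bubble disappears. Freshly set gel closes again, probably because its network is still too weak. Since bubbles can last two hours, early images may mislead. Let the gas clear, then confirm continuity with 0.5 µm fluorescent beads before seeding. The evidence for ageing is qualitative, and the minimum wait is unknown. Before shortening it, check that identical channels in younger gels reliably pass beads.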